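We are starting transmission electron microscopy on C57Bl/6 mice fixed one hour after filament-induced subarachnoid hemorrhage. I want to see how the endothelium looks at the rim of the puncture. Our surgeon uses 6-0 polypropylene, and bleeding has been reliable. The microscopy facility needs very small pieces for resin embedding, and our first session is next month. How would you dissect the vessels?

The usual choice is the carotid bifurcation, but that probably discards most punctures. In C57Bl/6 mice, the filament usually appears to pierce the internal carotid earlier, at its sharp bend just inside the skull. Cut flush with the carotid canal's inner opening, under direct vision, and keep the artery through the beginnings of both branches, since sites vary. Embed it as ordered pieces and search the proximal one first. Evidence is thin, and strain or filament size probably matters, so first check where your filament exits by leaving it in freshly euthanized mice.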